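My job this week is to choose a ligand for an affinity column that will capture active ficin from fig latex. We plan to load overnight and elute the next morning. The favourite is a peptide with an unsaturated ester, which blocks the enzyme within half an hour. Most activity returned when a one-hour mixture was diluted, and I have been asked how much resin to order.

Before ordering, I need to know whether ficin will still come off after a night. This mild electrophile could bind quickly and bond permanently hours later, which neither measurement would reveal.

I will preincubate ficin with excess ligand for 1 and 12 hours, dilute 100-fold into substrate, and divide each final rate by that of vehicle-treated enzyme aged equally long. If recovery stays substantial and stable, the ligand remains a candidate. If it slides towards zero, I will suspect slow irreversible inactivation and choose another, because the column could keep my enzyme.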